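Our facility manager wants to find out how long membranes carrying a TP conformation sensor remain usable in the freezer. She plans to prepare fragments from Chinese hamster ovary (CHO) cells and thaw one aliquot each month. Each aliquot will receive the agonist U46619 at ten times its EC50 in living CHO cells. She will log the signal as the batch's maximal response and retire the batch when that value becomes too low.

The schedule is fine, but the dose may not measure a maximum. In HEK293-derived cells, disruption lowers agonist potency at TP, and after permeabilization a dose like hers gives about half the full sensor response. She could therefore discard usable membranes. The picture is mixed from lab to lab, and CHO cells may behave differently, so she should check as follows.

1. Prepare intact cells and fragments from the same culture. Match the buffer and albumin, and read both on one instrument.
2. Record raw baselines, add ten times the intact-cell EC50, and measure each response.
3. Add a saturating dose and measure again from the original baseline.
4. Add more agonist. If either response grows, raise the saturating dose and repeat.
5. Divide the first response by the saturated response. Intact cells must reach about 90% or more for the comparison to count.
6. If the fragments are nearly flat throughout, examine their raw baselines. Extra ligand will not revive a sensor that cannot respond.
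7. If they respond but fall clearly short, plan initially for an EC50 10 to 30 times higher. That is only an estimate for this material, so cover 0.3 to 1,000 times the intact-cell EC50 and fit the whole curve.

Why would breaking a cell change potency at all? At the related EP4 receptor, at least part of the answer is lower affinity, with agonist leaving the receptor faster. What weakens the binding remains unexplained, and the same account is only a possibility for TP. Leaving out detergent, matching buffer ions or adding ATP and GTP does not prevent the loss at EP4, so she should not count on those measures.

If both preparations reach about 90%, she should keep her dose. If the fragments respond but fall short, she should run the monthly tests at a concentration on the plateau of their own curve.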